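Why would a trained mouse repeat its mistakes? While attentive, it tends to switch sides after an error. But during inattentive spells it keeps choosing one side, and these supply so many errors that the overall trend reverses. Any average over opposing states can conceal what one of them does.

That brings me to your project.

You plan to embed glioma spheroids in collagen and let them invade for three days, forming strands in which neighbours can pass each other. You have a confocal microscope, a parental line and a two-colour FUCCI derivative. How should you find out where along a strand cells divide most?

FUCCI green also merges states, S and G2, and opposite gradients would cancel as the mouse's habits do. You could wrongly call division uniform.

In carcinoma strands, cells can replicate DNA at the rear and drift forward in G2, so leaders may divide most despite labelling least with EdU. Reports are mixed, and for glioma this is only my suspicion, so please check. At each rank from the tip, score S with EdU, mitosis with phospho-histone H3, and G2 as cytoplasmic cyclin B1 without phospho-histone H3. Drift should make G2/S rise tipward. Then film the strands and count divisions per cell-hour at each rank.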